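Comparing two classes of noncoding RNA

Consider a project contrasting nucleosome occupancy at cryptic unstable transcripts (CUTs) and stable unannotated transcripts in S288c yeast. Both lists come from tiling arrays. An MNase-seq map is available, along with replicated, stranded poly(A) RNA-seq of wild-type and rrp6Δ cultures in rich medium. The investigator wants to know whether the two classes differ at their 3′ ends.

The CUT labels come from arrays, and rrp6Δ RNA-seq fails to recover about a fifth of them. That minority dominates the list's shallow 3′ dip, so pooling distorts the comparison. From normalised coverage, compute (rrp6Δ + 1)/(wild type + 1), call regions elevated roughly twofold or more, and confirm entries overlapping a same-strand call by 25% of either length. Are the remainder mislabelled? The best guess is that many are, given their weak stabilisation. Compare stable transcripts with confirmed CUTs, plot the remainder separately, and withhold trust from features concentrated there.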